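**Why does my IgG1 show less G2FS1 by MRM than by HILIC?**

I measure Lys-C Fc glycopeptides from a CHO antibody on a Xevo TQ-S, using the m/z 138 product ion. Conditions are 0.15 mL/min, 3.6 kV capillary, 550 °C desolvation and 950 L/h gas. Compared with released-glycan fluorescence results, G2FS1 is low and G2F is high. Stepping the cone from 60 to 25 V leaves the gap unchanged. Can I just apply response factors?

**Best answer:** What stands out is 550 °C and 950 L/h for only 0.15 mL/min. Such hard drying can turn G2FS1 into G2F in the source. On a TQ-S, temperature and gas, followed by capillary voltage, can govern that conversion while the cone has no detectable effect. Deal with this before correcting anything.

1. Resolve native G2F from G2FS1, or inject pure G2FS1 glycopeptide. Using areas at the G2FS1 retention time only, compute F = G2F/(G2F + G2FS1).
2. Move to roughly 350–450 °C, 400 L/h and 3 kV, with the cone at 40–50 V and offset at 50–60 V.
3. Change temperature, gas and capillary voltage jointly in a factorial with center replicates. Model F and G2FS1 area, and settle where F bottoms out while the peak remains easy to quantify.
4. Check cone and offset against F, since this behavior has been established for just one backbone.

Then derive each factor as k = HILIC fraction/MRM fraction and report kA/Σ(kA), where A is peak area. Test the factors on independent lots, watching for low sialylated values.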